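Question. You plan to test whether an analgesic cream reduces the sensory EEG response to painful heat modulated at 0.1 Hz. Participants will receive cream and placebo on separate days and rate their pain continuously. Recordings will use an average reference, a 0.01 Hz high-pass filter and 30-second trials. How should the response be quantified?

Model answer. Filtering away so slow a signal is the obvious worry, but the cutoff is comfortably low. More troublesome is that a human judgement runs alongside the process being measured, and a pooled score absorbs both. Brain atlas alignment has this problem when an expert's landmark errors are blamed on the algorithm.

With slow sound, rating can contribute harmonic peaks while changing the fundamental very little, and it may do the same with painful heat. A conventional harmonic sum could overstate the sensory response, and altered rating behaviour could be read as a sensory effect of the cream.

Use the fundamental, which is normally strong for painful heat. After removing any repeating transients identically in all conditions, average log power across trials around Cz, and subtract the mean of the adjacent bins from the 0.1 Hz value. Add unrated runs on both days, and include a harmonic only if it persists in them, using those runs to estimate it.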